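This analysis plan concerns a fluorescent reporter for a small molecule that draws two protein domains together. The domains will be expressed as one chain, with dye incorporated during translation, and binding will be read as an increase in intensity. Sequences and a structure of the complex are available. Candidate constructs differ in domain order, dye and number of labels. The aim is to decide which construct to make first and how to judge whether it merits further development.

The primary construct will carry one N-terminal dye, followed by the domain richer in tryptophan, with accessibility checked against the structure. Quenching requires close contact, so domain order cannot be left to cloning convenience. A linker dye will be omitted because it may add quenching that persists after binding, reducing the response despite its usefulness in some antibody sensors.

We will start with ATTO520, about eight flexible residues after the labelled tag, about fifteen between domains, and a C-terminal purification tag.

Fluorescence will be measured at equal sensor concentration without ligand (F0), at saturation (Fsat), and in 7 M guanidine hydrochloride with 100 mM DTT (Fden), with a solvent control. Constructs will be ranked by Fsat/F0. If the ceiling, Fden/F0, is near one, we will change the dye or its position. If it is high but (Fsat − F0)/(Fden − F0) is small, we will work on release. A four-parameter logistic fit to a titration will confirm saturation.

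These preferences rest on one domain pair, so the reverse order will be checked if resources allow.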